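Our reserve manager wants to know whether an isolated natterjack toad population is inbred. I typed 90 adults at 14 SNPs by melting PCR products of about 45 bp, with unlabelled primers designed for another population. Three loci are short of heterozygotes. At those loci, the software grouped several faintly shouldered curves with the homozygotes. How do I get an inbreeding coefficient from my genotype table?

Verify those three loci before calculating anything. A mismatch under either primer, even at its 5' end, can make heterozygotes resemble the perfectly matched homozygote, which would mimic inbreeding. The 5' evidence is slim, so check directly. Repeat the faintly shouldered samples, then sequence roughly 500 bp using outside primers, alongside clear heterozygotes and apparent homozygotes. Wherever a primer site varies, substitute a validated assay and retype all the toads. Only then compute F = 1 - Ho/He from observed and expected heterozygosity, because missed heterozygotes inflate F.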